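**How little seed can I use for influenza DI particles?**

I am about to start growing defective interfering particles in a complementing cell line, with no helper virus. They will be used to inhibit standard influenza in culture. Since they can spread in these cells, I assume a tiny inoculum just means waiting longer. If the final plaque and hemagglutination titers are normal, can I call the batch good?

**Best answer**

No, because you can get all the particles and only a fraction of the activity. DI244 made in PB2-supplying MDCK cells at 0.0001 plaque-forming units per cell looks normal in both assays. Compared with a 0.01 batch, though, it carries much less DI RNA and is over ten times weaker at suppressing a low virus dose. One unproven explanation is that complementation lets particles without the DI segment spread.

Make 0.01 your default. It is not clearly better than 0.001, but 0.1 gives weaker suppression despite similar DI RNA. If yours is another construct or cell line, the effect has not been established there, so try all four multiplicities and harvest each when its plaque titer peaks.

To judge the harvests, use 125 μL per million non-complementing cells, plus a control receiving only medium. Add standard virus at a multiplicity of 0.01. Avoid a challenge of 10, which hides the differences you are looking for. Collect the fluid at 24 hours and count plaques on non-complementing cells. Keep the batch with the biggest drop from the control.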